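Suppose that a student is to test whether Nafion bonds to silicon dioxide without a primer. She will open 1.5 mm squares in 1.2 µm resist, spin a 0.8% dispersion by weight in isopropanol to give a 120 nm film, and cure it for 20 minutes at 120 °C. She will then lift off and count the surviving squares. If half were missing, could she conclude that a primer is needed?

The test assumes that each square is already separate from the surrounding film, although both are formed from one pool of liquid. Where a coating shrinks enormously on drying, separation probably depends on the dividing walls being exposed while it is still mobile. Otherwise it can solidify as a blanket, and removing one part pulls on the rest.

Here the solids occupy about 0.3% of the volume, so the equivalent wet depth is 120 nm divided by 0.003, or 40 µm. The resist reaches only 3% of that height. Squares with perfectly serviceable adhesion might therefore be dragged away, and the count would understate the quality of the bond. She could not conclude that a primer is needed.

Liftoff of spin-cast Nafion should begin with resist 15–20 µm thick, whose deep wells help isolate the pads. The minimum workable height is unknown, but ten times the dry film cannot be presumed adequate. She should use a resist such as AZ 4620, keep the same cure, and establish stripping conditions on a coupon. She should also inspect the walls for bridging before liftoff, and deposit less Nafion if she finds any, before attributing losses to adhesion.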